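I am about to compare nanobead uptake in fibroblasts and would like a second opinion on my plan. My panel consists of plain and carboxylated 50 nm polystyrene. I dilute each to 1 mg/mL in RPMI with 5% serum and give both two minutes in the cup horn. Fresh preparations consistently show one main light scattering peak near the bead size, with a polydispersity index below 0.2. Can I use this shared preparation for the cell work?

Yes, go ahead. A shared sonication step becomes a concern with aminated polystyrene in serum-containing medium, where it can create aggregates that vortexing alone would avoid. Your panel contains only plain and carboxylated beads, and your sizing shows that both disperse well, so there is no reason to change it.

Prepare them as you have been, dose at equal concentrations, and include untreated cells. Keep your routine size checks at the beginning and end of exposure, then compare uptake between the two surfaces in the normal way.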